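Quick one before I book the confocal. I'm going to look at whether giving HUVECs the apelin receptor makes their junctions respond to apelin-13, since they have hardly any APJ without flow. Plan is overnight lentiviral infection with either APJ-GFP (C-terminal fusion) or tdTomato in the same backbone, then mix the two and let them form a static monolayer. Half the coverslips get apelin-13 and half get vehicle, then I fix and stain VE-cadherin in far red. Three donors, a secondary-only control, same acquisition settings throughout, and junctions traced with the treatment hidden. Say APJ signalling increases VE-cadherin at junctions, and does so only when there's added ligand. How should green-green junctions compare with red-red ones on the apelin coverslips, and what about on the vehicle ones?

The useful comparison is within each coverslip, where green and red cells share the same donor, medium, fixation and staining. Both have been exposed to lentivirus, but only the green cells have substantial APJ, so a receptor-dependent response should be strongest where two green cells meet.

One concern is that HUVECs make their own apelin, which could activate the introduced receptor on vehicle coverslips. Overexpressed receptors can also signal without ligand. Either would matter if it raised junctional VE-cadherin enough to use up much of the response. However, the stated assumption is that the increase requires added ligand, so neither changes this prediction. The vehicle coverslips will test that assumption directly.

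A second concern is that red cells might respond too, through residual APJ or a signal from green neighbours. To erase the contrast, that response would have to approach the one in cells overexpressing the receptor. This is unlikely with so little APJ in static culture, and any effect would show up as a rise in red-red junctions between vehicle and apelin.

Finally, APJ-GFP can internalise after stimulation, making green cells less distinct at their borders. This would matter only if it caused cells to be misclassified, and vesicular GFP should generally still identify them. Cells should be assigned by positive fluorescence anywhere in the cell, since a cell lacking tdTomato may simply be untransduced.

On apelin coverslips, green-green junctions should therefore show more VE-cadherin per unit length than red-red junctions. On vehicle coverslips, the two should be about equal, and also similar to red-red junctions with apelin. The supporting result is a green-green to red-red ratio near one with vehicle that rises above one with apelin-13. Mixed junctions may be intermediate and are best scored separately. The confocal can be booked on this plan.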